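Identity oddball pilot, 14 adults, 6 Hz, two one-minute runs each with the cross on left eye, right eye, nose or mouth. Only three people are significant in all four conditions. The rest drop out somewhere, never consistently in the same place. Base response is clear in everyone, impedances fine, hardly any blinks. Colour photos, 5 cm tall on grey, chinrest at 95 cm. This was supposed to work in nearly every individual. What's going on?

My best bet is that your faces are too small, leaving a weak identity response that two runs can't reliably detect. At 95 cm, 5 cm is only 3 degrees, where identifying detail is probably hard to extract in one glance. Expect most people to drop out somewhere at that size, even if you add central fixation. A clear base response doesn't rule this out, since almost any flickering image produces one. Make the faces 11 to 14 cm tall, roughly 6.7 to 8.5 degrees, where the response levels off. This also separates your fixation positions better.

The next cause is too little data. Getting a response in nearly everyone typically takes four one-minute runs, so use four per position, in counterbalanced order. Passing four tests is also demanding: with independent 70% chances, only about three of 14 people would pass them all, with scattered failures like yours. Even with larger faces, two runs may leave about a third failing somewhere.

Check the analysis too. Crop to whole 1.2 Hz cycles and average runs in the time domain before the FFT. Over predefined occipitotemporal electrodes on both sides, sum harmonics through 7.2 Hz, excluding 6 Hz, and compare against about 20 neighbouring bins. A one-tailed z above 1.64 is usual for one planned test.

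Finally, people do differ in which fixation position gives their strongest response, even with small faces. Once detection improves, look at the runs separately: a real preference should repeat within a person, whereas noise will move around.

The quickest test is to bring back three or four people who dropped out and record four runs at each size, fixating just below the nasion. Larger baseline-corrected amplitudes with bigger faces point to size, while success with similar amplitudes at both sizes points to recording length. If both stay weak, try an established face set. If the full session then gets too long, drop a fixation position before cutting runs.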